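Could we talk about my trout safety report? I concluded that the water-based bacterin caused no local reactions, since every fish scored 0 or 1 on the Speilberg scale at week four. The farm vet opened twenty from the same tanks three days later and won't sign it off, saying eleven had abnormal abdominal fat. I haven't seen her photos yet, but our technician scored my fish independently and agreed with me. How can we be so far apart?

You could both be right. Speilberg scoring mainly captures adhesions, with pigment entering only at grades 5 and 6, so two scorers can agree while abnormal fat goes unrecorded. I'd consider these explanations, in order:

- The fat has a real reaction, most likely melanin beneath the injection site, or possibly reddening or nodules. Trout can develop pigment without adhesions, even after water-based bacterins.
- She is seeing needle trauma or dietary, infectious or postmortem change, which should also affect saline-injected controls.
- She selected poorer fish, so ask how she sampled.

Three days is unlikely to explain it. Get her photos, then jointly score twenty random, freshly killed vaccinates and twenty controls blind. Grade pigment and adhesions separately from 0 (none) to 3 (extensive), and note any fluid. Fix affected and normal fat for histology, including a fibrin stain (MSB) for deposits that gross scores miss. For now, I'd change your conclusion to "no or minimal adhesions at week four, with fat changes under investigation", since even a score of 1 is a slight reaction. State that pigment, fluid and microscopic lesions weren't separately assessed.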